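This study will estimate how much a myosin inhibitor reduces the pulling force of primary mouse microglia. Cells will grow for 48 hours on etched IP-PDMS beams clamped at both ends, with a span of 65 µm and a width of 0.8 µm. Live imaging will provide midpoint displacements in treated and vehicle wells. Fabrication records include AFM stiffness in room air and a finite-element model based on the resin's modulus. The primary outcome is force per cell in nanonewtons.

All conversions will use stiffness measured in liquid. Such beams can be roughly six times softer once immersed, so the fabrication value would inflate both group means and their absolute difference.

We will load beams laterally at midspan using a calibrated tipless cantilever within threefold of their expected wet stiffness. Slow curves will give S, the ratio of rigid-substrate slope to beam slope. Stiffness will be k = k_c/[(S − 1)cos²θ], for cantilever stiffness k_c and tilt θ. We expect little further change at 37°C over 48 hours and will verify this on cell-free beams.

Force will equal k times live midspan displacement, or will be read from the measured curve if that is nonlinear over the observed range. Beams with multiple cells or no recoil will be excluded.

The finite-element model will supply neither stiffness nor correction factors, since wet beams can exceed predictions lacking prestress by three to eight times. Any interim results will use one sixth of the air value and be marked provisional, as that ratio is unconfirmed for our geometry.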